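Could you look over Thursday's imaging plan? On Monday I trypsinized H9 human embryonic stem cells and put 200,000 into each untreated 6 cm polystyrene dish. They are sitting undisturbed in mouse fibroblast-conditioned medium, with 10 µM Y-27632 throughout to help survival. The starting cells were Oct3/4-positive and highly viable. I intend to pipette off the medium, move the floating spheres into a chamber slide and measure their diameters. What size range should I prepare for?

Expect mostly single cells stuck to the dish, so transferring the medium would leave your culture behind. Besides aiding survival, ROCK inhibition reduces the myosin II activity that maintains junctions. In conditioned medium it also permits attachment to untreated plastic, for reasons still unresolved. Your density, roughly 10,000 cells/cm², favors separate growth.

On Thursday, focus on the dish floor before removing anything. Look for compact cells with large nuclei, and inspect the medium too, as this behavior is documented by only one laboratory.

Then fix a dish and label Oct3/4 and E-cadherin alongside a colony control. Divide the number of Oct3/4-positive cells showing linear E-cadherin at shared borders by all Oct3/4-positive cells. Count 50–100 cells in five or more areas, in three independent runs. A blot won't do, because total E-cadherin may not change.

Scattered cells can remain pluripotent. Verify Nanog, differentiation into all three germ layers, and the return of colonies on inhibitor-free Matrigel.

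If you need embryoid bodies, restart with about ten million cells per untreated 10 cm dish, in unconditioned medium without Y-27632.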